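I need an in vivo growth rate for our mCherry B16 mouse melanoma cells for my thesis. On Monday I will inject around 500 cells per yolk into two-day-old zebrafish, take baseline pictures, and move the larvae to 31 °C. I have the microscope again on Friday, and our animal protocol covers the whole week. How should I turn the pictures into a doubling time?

Reserve the microscope every day, because Friday alone could hide the growth. B16 can reach about 170% of Monday's burden by Thursday (250% for tumor-repopulating cells), then tumble overnight, between 5 and 6 days post-fertilization. Dexamethasone stops that loss, so host immunity is suspected.

Labs get differing curves, so check whether yours peaks at all. Also inject a perivitelline group at 31 °C, since yolk burden can climb, stagnate, or sink despite good growth elsewhere.

Measure area times mean fluorescence. Replace doubling time with peak/baseline and final/peak ratios, or final/baseline if nothing peaks.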